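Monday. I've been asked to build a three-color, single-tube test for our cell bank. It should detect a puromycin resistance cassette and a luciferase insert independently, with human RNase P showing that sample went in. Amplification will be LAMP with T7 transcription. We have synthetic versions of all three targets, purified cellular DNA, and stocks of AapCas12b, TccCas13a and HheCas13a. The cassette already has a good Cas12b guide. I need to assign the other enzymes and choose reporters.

Ordinarily I'd give Cas12b a DNA reporter and treat all RNA reporters as free for Cas13a, but activated AapCas12b can attack RNA too, including TccCas13a's mixed-base reporter. The cassette could then masquerade as luciferase. Reports conflict, so my first experiment is abundant synthetic cassette alone in the mixture, compared with no target. I'll also cross every activated enzyme with every reporter.

Without crosstalk, TccCas13a can take an independent target. With it, TccCas13a gets only RNase P, and luciferase goes to HheCas13a with poly(U), which AapCas12b spares. That depends on finding primers and guides that give HheCas13a a usable one-pot signal. Cassette signal would itself establish sample validity, and three dark channels would mean an invalid test.

I'll begin with an hour at 56 °C, 80 nM of each complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter, reducing poly(U) if TccCas13a leaks into it. This layout has little validation behind it, so I'll run every target combination. Cassette alone must leave the luciferase channel flat.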